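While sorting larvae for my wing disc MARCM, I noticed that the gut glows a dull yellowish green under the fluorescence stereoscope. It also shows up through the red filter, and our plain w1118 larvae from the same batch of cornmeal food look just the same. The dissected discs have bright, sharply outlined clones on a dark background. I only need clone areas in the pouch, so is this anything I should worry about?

No, that's ordinary gut autofluorescence, largely from the food. A dull glow that appears through both filters and in w1118 larvae isn't GFP, and it won't affect measurements in dissected discs. Bright, sharp clones on a dark background are just what you want, so go ahead and measure them.

Keep gut fragments off the slide, and add DAPI so that you can outline the pouch by its surrounding folds. Use the same coverslip spacer throughout, since squashing a disc inflates clone areas.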